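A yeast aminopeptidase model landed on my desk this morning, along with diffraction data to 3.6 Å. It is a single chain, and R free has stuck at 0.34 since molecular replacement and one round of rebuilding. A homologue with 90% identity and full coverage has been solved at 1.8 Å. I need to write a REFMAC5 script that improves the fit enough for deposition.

My script needs MAKE HYDROGEN NO. Although riding hydrogens bring no extra parameters, at worse than 3 Å they generally add about half a percentage point to R free. Nobody has established why, and my version may differ, which an otherwise identical run would reveal. Weighting stays automatic, since fixing it low rarely helps.

I will also split the job. Forty cycles with only ProSMART homologue restraints added will draw the model towards the better structure. Twenty further cycles, swapping those for jelly-body restraints at sigma 0.01, will relax it into the data.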